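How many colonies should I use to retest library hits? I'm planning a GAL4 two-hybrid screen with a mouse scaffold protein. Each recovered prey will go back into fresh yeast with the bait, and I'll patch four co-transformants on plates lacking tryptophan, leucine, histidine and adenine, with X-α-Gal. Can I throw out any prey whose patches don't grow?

Best answer: Most people would streak another four and then bin the clone. But a real pair can respond in just one colony out of ten or twenty, as fly BEAF-32B and Pbro do under that selection. At one in ten, even eight colonies all fail with probability 0.9^8, or 43%. I'd suspect some mouse pairs could act the same way.

Take a failed hit you care about and patch about 100 separate colonies. Do the same for bait with empty prey vector and for prey with empty bait vector. Don't mix colonies, or you lose the proportion that responds. Count patches that both grow and turn blue, and compare with each control by Fisher's exact test. Add colonies if a small excess misses significance.

If a minority stands out, my first bet would be to score that fraction on 50–100 colonies for every remaining hit. Back up rare positives with a new transformation and a pull-down, and don't rank affinities by percentage. For now, keep any prey that has only failed four patches.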